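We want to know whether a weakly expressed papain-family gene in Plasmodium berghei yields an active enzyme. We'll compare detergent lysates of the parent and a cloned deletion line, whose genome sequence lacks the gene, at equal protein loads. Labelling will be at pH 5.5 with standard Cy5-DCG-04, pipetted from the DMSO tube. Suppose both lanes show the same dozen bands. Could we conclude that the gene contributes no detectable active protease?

Leftover wild-type parasites would be the first objection from most reviewers, but cloning and sequencing answer it.

My concern is that your argument rests on a missing difference, measured with a cell-permeant reagent outside cells. When a reagent is meant to be finished by intracellular enzymes, a lysate may leave much of it unfinished, and in that state it can label indiscriminately. Two samples then look alike because they share the same background.

The unfinished reagent in your case is the ethyl ester in which Cy5-DCG-04 is supplied. In malaria extracts where proteases are scarce, nonspecific bands can make up most of its pattern, probably because the free acid is better positioned in the active site. Deleting your gene wouldn't affect those bands, and any one of them could cover the faint band that really vanished. You could end up calling a working enzyme inactive, so identical lanes would establish very little.

Do the comparison with hydrolysed probe, which can be considerably cleaner, although the gain hasn't been quantified. Give it one hour in 10 mM NaOH with 10% DMSO immediately before use, then label at 1 µM for an hour. Run each line with and without a 30-minute preincubation in 10 µM E-64. Since individual proteases may favour one form, keep a set of ester lanes on that gel too. Assign activity to the gene only if a band is competed in the parent and absent from the deletion line.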